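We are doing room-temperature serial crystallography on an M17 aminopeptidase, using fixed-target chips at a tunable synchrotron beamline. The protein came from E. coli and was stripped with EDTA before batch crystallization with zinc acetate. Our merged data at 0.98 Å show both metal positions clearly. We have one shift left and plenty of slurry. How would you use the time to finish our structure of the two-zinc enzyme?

Spend it establishing the element, ahead of final refinement. Manganese from E. coli can occupy both M17 sites even after EDTA and added zinc. Its frequency is unknown, but it refines acceptably as zinc and gives strong anomalous peaks at your wavelength.

Wash the slurry into metal-free mother liquor and take an X-ray fluorescence spectrum, looking at 5.90 keV for manganese and 8.64 keV for zinc.

Give most of the shift to straddling the zinc edge at 1.283 Å. Since you cannot reuse one crystal, alternate chips from a single batch between 0.98 and 1.305 Å. Merge each wavelength with Friedel mates apart, then make anomalous difference maps using refined phases and matching resolution limits. Use sulfur peaks, if visible, to allow for unequal noise.

At 1.305 Å, expect a zinc peak to shrink to a fifth and a manganese peak to grow about 1.6-fold. Anything between may reflect mixed occupancy. Iron, cobalt, nickel, and copper peaks grow too, so let fluorescence name the metal, then refine with its scattering factors and distances.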